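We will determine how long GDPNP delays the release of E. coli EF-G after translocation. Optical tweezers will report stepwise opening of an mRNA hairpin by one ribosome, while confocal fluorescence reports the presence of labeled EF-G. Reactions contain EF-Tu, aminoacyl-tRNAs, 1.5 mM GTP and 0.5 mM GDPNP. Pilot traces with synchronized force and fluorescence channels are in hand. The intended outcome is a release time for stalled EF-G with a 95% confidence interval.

The conventional analysis would take the slow time constant from this one mixture as intrinsic. It cannot detect whether bound EF-G escapes by replacing GDPNP with GTP, in which case the answer could shift severalfold with composition.

We will therefore hold total nucleotide at 2 mM and use GDPNP:GTP ratios of 1:9, 1:3, 1:1 and 3:1, plus an analog-free control. Only visits accompanied by a step will count, timed from unwinding to departure, because unproductive visits dilute the slow population.

Each condition will be fitted independently by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1 − f)/τfast)exp(−t/τfast). Events interrupted by tether breakage will be censored, and the separately measured bleaching rate will be subtracted from the fitted rates.

The primary test is whether τslow increases with ratio. An increase in f alone will be read as consistent with departure while analog remains bound. An increase in both, without fluorescence gaps suggesting protein replacement, will count as indirect support for exchange, and every release time will then be reported with its ratio.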